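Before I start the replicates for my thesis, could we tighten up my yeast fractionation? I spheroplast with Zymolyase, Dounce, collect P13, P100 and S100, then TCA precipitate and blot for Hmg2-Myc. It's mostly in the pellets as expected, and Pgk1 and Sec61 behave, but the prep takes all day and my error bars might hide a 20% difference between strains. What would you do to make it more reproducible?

I'd drop the TCA step first, since variable recovery and resolubilisation can easily swamp 20%. Resuspend pellets in the starting lysate volume and load equal cell equivalents alongside the input. If you only need membrane versus soluble, replace P13 and P100 with one 100,000 g spin for 45 minutes.

- Harvest at matched density, around OD600 0.5 to 0.8, and standardise Zymolyase per OD unit. Aim for an 80% OD drop on dilution into water.
- Fix the Dounce volume and stroke count, and add fresh protease inhibitors.
- Heat in urea/SDS sample buffer at 55 °C for 10 minutes, because boiling aggregates Hmg2.
- Use fluorescent detection and check linearity with a dilution series. Normalise to Sec61 for abundance, or to the summed fractions for distribution.
- Process all strains together, blot them together and analyse with day as a blocking factor.

Before committing, split one culture into three preps and load each twice to see whether the prep or blot is noisier. If paired differences between strains have an SD of 10%, about five biological replicates should detect 20%; at 20%, you need about ten.

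If total Hmg2 is the real question, use quick whole-cell bead lysates for the replicates and keep fractionation for localisation.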